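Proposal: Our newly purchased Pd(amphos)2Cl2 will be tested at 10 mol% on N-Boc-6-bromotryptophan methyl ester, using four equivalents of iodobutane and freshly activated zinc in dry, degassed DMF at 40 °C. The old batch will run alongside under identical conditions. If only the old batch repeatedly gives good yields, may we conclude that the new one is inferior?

Review: A catalyst is being judged on a fairly greasy substrate in a single solvent. Where a substrate barely dissolves, yield may say more about its availability than about the catalyst. That probably explains why hydrophobic bromotryptophan pentapeptides stall and debrominate in neat DMF, and do better with a minority of DMSO.

This substrate, however, is one protected amino acid, a class for which neat DMF works well. There is no poorly soluble chain to hold the reaction back. Keep the solvent as proposed and compare the product peaks by LC-MS. A consistent shortfall with the new batch would support the conclusion.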